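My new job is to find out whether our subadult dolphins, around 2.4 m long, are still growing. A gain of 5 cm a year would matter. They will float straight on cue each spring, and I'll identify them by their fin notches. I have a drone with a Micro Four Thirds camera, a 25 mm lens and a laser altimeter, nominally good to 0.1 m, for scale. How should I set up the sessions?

I'm after a small difference between two numbers, each scaled by its own range reading. If such readings wobble by a constant amount, the shorter the range, the greater the fractional wobble, and independent wobbles don't cancel on subtraction.

The growth I want is about 2% of body length. From 16 m, where the photographs would look best, single lengths scatter by roughly that much. A growing animal could appear to have stopped, or even shrunk.

The altimeter's rating wouldn't warn me. With tilt and false returns over water, the working height error is probably 0.3–0.4 m, which would matter more than pixels or posture in a straight dolphin. With this lens, going up to 40–50 m cuts the spread to between a half and a third, while mean accuracy stays similar.

I'll plan on 45 m, calibrate the lens, correct for tilt and smooth the log. Each animal gets several separate hovers to average, since frames from one hover may share a height error. Before the first session, I'll check bias and spread on a measured floating pole, to see how many hovers a 5 cm change requires.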